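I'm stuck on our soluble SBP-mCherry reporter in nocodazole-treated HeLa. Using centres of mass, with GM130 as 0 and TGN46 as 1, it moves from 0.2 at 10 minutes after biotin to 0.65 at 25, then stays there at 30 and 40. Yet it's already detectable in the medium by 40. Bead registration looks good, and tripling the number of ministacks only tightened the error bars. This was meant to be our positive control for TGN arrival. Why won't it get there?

Your reporter may well be reaching the TGN already. A centre of mass averages all the cargo in a stack, and with RUSH it keeps arriving from the ER. A mixture of 35% cis and 65% TGN cargo reads 0.65, however many ministacks you measure. Whether all cargoes cross the TGN is unsettled, so check yours.

I'd consider three explanations, in this order:

1. Continued ER supply is pulling the average back. Look for persistent ER signal and broad cargo profiles across individual stacks. Add 100 µg/ml cycloheximide with 40 µM biotin, choose low expressers and extend the chase to 60 and 90 minutes. The coordinate should then advance as the ER drains.
2. Cargo exits at about 0.65, or crosses the TGN too quickly to accumulate. Plot integrated mCherry intensity per ministack, provided the settings match. Falling intensity at a constant position supports this only once the ER has emptied.
3. TGN46 marks a different domain from the one your cargo uses. A value of 1 is that protein's centre, rather than the TGN boundary. Measure a trans-Golgi marker such as GalT and a second TGN marker such as golgin-97 on the same scale to see what 0.65 corresponds to, and whether cargo later passes GalT.

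If the plateau persists or the signal fades first, immunogold EM at 25 to 40 minutes can resolve separate cis and TGN pools. You can also insert a furin site that gives a clear size shift, then blot lysate and medium. Mostly intact cellular reporter with only cleaved secreted reporter supports TGN passage, though furin also acts beyond the Golgi.

If you still need another positive control, I'd use a RUSH version of a TGN resident, such as furin or TGN38, and allow a longer chase, since some may arrive via the surface and endosomes. Check that your TGN46 antibody doesn't recognise the construct. To test just the measurement, label TGN46 with two differently coloured secondaries, one in the mCherry channel, in untransfected cells. It should read close to 1.

A 20°C block will build up cargo, but may hold it at the same position, so I wouldn't rely on that as the control. Keep the current reporter as your benchmark for transit and secretion.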